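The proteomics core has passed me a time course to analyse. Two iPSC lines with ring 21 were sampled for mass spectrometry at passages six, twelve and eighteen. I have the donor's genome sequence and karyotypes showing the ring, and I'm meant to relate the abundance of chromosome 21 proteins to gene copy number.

I can't treat copy number as constant here. Rings in iPSCs may drop or duplicate large segments while remaining visible in every metaphase, however stable the donor's cells were. Measuring protein doesn't change that. I need DNA from all six harvests, each run on a SNP array. I'll compute segment copies as 2 × 2^L from the calibrated log2 ratio L, check heterozygosity for replacement of the ring by a duplicated homologue, and pair each proteome with its own values. Any time point lacking DNA keeps a provisional dosage.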